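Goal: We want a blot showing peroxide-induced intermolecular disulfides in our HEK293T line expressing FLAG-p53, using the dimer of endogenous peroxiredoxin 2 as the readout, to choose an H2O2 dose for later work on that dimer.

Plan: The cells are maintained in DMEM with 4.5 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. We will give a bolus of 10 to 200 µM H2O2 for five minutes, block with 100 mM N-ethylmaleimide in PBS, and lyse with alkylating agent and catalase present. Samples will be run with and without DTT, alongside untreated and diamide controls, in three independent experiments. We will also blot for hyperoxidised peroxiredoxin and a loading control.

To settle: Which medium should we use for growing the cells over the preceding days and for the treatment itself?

Our recipe does not say whether the DMEM contains pyruvate, and high-glucose DMEM is sold both ways. For routine culture that hardly matters, but pyruvate reacts directly with H2O2. At the usual 1 mM it would be in excess over every dose we plan, and we would expect it to remove a substantial share within five minutes. Our chosen dose would then depend on the bottle and on how long the peroxide sat in it. Spent medium is also unreliable, because cells release pyruvate, and serum adds variable peroxide-consuming activity.

Plain PBS would avoid those losses but withdraw glucose. The dimer is reduced by thioredoxin, which relies on NADPH supplied largely through glucose metabolism, so we could exaggerate its accumulation. Fresh DMEM with glucose avoids that, and a few minutes without serum should disturb the cells very little.

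The preceding days matter mainly through selenium. DMEM has none added, so our cells depend on serum to make thioredoxin reductase and glutathione peroxidase, and the supply may be limiting. Supplementing could shift the dose response by speeding both peroxide removal and dimer recycling. However, we want a working dose for these same cells, and are making no claim about physiological sensitivity, so a consistent supply is enough.

The other likely artefacts are already covered. N-ethylmaleimide and catalase should prevent dimers forming during lysis, and DTT will confirm that the band is disulfide linked. The hyperoxidation blot will tell us if the dimer falls at high doses because the enzyme is overoxidised. FLAG-p53 gives us no reason to change medium, since the readout is an endogenous protein in the line we will keep using.

We should grow the cells in pyruvate-free DMEM with our present glucose, glutamine and 10% serum, then rinse and treat in fresh, warm DMEM of the same formulation without serum, adding the peroxide immediately before use. We are fairly confident this will give a clear, repeatable response. To carry the dose into later work, we should keep one serum lot and fix the number of cells per volume of treatment medium, since the cells themselves consume the bolus quickly.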